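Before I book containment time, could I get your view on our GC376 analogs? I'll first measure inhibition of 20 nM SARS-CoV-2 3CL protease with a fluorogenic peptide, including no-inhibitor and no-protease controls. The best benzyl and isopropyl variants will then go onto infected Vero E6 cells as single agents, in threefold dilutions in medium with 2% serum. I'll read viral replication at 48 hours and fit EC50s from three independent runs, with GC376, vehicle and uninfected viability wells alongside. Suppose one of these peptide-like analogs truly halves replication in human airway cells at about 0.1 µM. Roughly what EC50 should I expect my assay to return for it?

I picture the analog arriving in the well. With only 2% serum, much of it should stay free, and any bisulfite adduct has ample time to release its aldehyde. In the enzyme assay it met the protease directly, but now it must cross a membrane.

Within minutes of entering that membrane, it is likely to meet P-glycoprotein, which is very active in Vero E6 cells and readily exports peptide-like protease inhibitors. It drifts in, gets pumped out, and repeats this for 48 hours, while the cytosolic protease sees only a fraction of the applied dose. Airway cells generally expel such compounds much less effectively. The viability wells won't reveal this, and GC376 can't calibrate it away, because efflux varies between analogs.

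I would therefore expect an EC50 of a few micromolar, roughly 1 to 10 µM, although the exact shift needs measuring. That could make a good analog look weak and scramble the ranking. Before booking, I would add parallel dilutions with a P-glycoprotein inhibitor, such as CP-100356 at about 0.5 to 2 µM, with inhibitor-only infection and viability controls, or use human airway cells. Blocking efflux should move the EC50 towards 0.1 µM.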